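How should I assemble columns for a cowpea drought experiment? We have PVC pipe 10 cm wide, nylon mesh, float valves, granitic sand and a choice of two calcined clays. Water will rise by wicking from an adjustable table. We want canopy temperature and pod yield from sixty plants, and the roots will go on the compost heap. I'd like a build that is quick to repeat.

Best answer: Be careful about simplifying a growing system according to what you intend to measure. Anything touching the root zone may influence the whole plant, even if it seems to be there only for handling or for holding water.

The tempting shortcut for you is to skip the plastic sleeve that lets people pull roots out. Wick-watered soybean in sand and calcined clay is stunted and roots shallowly without one. The evidence comes from a single system and the cause is unknown, so for cowpea this is only a suspicion. If it carries over, your watered controls would underperform, and you could mistake shallow rooting imposed by the column for drought sensitivity.

Line all the pipes, borders included, with polyethylene tubing. Leave the bottom open against the mesh, and tap in 60% sand and 40% clay by volume. If you want to drop the sleeves later, first compare shoot mass and rooting depth in replicated lined and unlined cowpea columns. Choose between your clays by growing cowpea to maturity in each, in lined pipes, because a clay can wick well and still leave plants necrotic or dead before they finish.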